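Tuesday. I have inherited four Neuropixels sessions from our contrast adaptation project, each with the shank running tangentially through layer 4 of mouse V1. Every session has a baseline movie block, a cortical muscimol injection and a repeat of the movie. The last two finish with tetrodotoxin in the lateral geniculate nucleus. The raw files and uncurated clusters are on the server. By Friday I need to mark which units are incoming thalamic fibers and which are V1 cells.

These clusters arise from both cell bodies and thalamic axons, and cortical muscimol can cut even axonal firing by about 80%. If I demanded unchanged rates, I would mislabel real axons.

I'll average raw waveforms, seeking a second peak lasting over 1 ms across more than 10 channels. Then I'll divide post-drug rates by baseline. Units with that peak that keep firing beside nearly silent neighbors are putative axons, confirmed if geniculate tetrodotoxin stops them. Conflicting cases stay unclassified. Findings vary between labs, so I'll check the drop in my confirmed axons.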